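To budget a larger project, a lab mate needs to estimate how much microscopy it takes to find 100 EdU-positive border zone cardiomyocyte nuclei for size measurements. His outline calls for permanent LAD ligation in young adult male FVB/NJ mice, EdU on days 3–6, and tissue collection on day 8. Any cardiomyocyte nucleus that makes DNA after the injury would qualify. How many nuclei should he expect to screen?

As written, he should expect to screen something like 200,000 border zone cardiomyocyte nuclei, and possibly many more. Changing the injection dates would bring that down to about 20,000.

The number to screen equals the number of positives wanted divided by the labeled fraction. In this model, labeling is greatest around days 12–15, when four daily doses mark about 0.5% of border zone cardiomyocyte nuclei. That gives 100 ÷ 0.005, or 20,000. A first-week course marks roughly a tenth as many or fewer, because EdU labels only DNA made shortly after dosing and so misses the later synthesis. His outline would inflate the imaging budget and might make a workable project seem impossible.

He should identify the nuclei with a Tnnt2 intronic RNAscope probe to exclude interstitial cells. He should also keep the infarct zone out of this estimate, since its peak fraction is higher, at about 2%.

I recommend 200 µg EdU intraperitoneally once daily on days 12–15, collection on day 17, and a budget for screening about 20,000 nuclei.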